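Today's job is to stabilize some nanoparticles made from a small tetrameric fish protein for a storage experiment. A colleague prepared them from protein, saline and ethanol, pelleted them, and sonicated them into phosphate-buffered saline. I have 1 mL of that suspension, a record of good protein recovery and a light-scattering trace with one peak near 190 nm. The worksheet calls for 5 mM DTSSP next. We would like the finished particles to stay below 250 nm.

These particles are already assembled and back in aqueous buffer. DTSSP becomes a concern for growth when it is present while ethanol is driving the protein together. At that stage, more of it can mean larger particles, probably because temporary contacts between clusters get locked in. My sample went through that stage without any crosslinker, and the ethanol left with the supernatant. I have no reason on that account to cut the dose or remake the batch.

I will follow the worksheet. Phosphate-buffered saline has no competing amines, so I can add fresh DTSSP directly to 5 mM and stir for an hour at 4 °C. Fifteen minutes in 30 mM Tris, pH 7.4, will end the reaction. Then I will spin at 20,000 × g for 30 minutes in the cold and sonicate into fresh buffer.

The routine checks will do. I will measure the final diameter and recovery, and confirm that a reducing gel shows monomers before putting the samples into storage.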